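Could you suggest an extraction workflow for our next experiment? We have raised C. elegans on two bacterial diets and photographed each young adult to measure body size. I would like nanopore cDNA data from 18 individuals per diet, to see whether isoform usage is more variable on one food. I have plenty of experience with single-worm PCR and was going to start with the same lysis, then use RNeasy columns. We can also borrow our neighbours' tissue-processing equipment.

Break each worm open in a bead mill, with no digestion beforehand. Your PCR lysis, with its warm detergent and proteinase K, can seriously degrade RNA even if you mill and column-purify afterwards. The likely reason is that nucleases have time to work as the animal dissolves. You would recover about the same quantity either way, so concentration would hide the problem, while uneven damage could look like the isoform variability you are studying.

Borrow a TissueLyser and proceed as follows.

1. Set out mill-safe tubes, each holding one 5 mm RNase-free steel bead and 350 µL of RLT supplemented with 1% beta-mercaptoethanol. The guanidine disables nucleases as they escape.
2. Wash a worm, transfer it with as little liquid as possible, and check that it went in.
3. Shake it right away at 20–30 Hz for 2 minutes at room temperature. Turn the rack around and do that again.
4. Spin at top speed for 3 minutes and take the supernatant. You can pause here by freezing at −80°C.
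5. Mix in an equal volume of 70% ethanol, run your RNeasy columns, and use the lowest elution volume allowed.

Rehearse before using your photographed animals, since those conditions come from general practice. Extract three batches of about 30 spare worms, and assess them by both fluorometry and capillary electrophoresis. You want crisp ribosomal peaks and an RNA Quality Number no lower than 8. If you see carcasses or recover little, extend the milling or use smaller beads. If the RNA is damaged, cut waiting time and warming.

On the day, include a pooled control, and let your sequencing staff know that the individual samples are too small for reliable routine checks. Essentially intact RNA has only been shown for pools, so review cDNA length and gene-body coverage worm by worm before comparing diets.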